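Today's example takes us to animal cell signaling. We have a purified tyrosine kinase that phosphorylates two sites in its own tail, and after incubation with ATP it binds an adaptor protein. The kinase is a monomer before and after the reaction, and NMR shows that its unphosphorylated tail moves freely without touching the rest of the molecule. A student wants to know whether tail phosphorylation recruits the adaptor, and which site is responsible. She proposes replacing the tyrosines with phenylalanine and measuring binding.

Ask yourselves what she is removing. Phenylalanine is tyrosine without its hydroxyl, so the question is whether that hydroxyl has a job before it receives a phosphate. In some oligomeric bacterial kinases, it helps tie one subunit to the next. Adding phosphate and removing the hydroxyl can then have the same consequence, and you have to find the direction of regulation with the tail left intact.

But our protein is a monomer, and its unmodified tail touches nothing. There is no tie to cut. Her proposal is the right experiment, so let's go through it.

First, she makes each single replacement and the double replacement, and purifies them alongside wild type. She treats all four with phosphatase, since kinases can pick up phosphate during expression, and then removes the phosphatase.

Second, she splits each preparation, giving one half magnesium and ATP and the other half magnesium alone. She confirms which sites become modified by mass spectrometry. As with any mutant enzyme, she also checks that it still works, using a peptide substrate.

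Third, she titrates the adaptor against equal amounts of each sample and fits the binding curves to obtain dissociation constants. She repeats this with independent preparations so that she knows how large a difference to believe.

Finally, she interprets the results in the ordinary way. If ATP treatment tightens binding to wild type but does nothing for the double replacement, tail phosphorylation recruits the adaptor. If one single replacement removes the response and the other leaves it alone, she has identified the required site. If each weakens it, both contribute. If only the double replacement removes it, either site is sufficient.

In this protein, she can read a phenylalanine as a site that stays unphosphorylated.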